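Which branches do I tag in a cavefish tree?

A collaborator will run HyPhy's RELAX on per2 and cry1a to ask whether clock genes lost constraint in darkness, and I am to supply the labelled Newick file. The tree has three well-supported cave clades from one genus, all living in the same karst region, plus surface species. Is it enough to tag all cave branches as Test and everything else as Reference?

Send four labelled trees: the one you describe and one for each cave clade. With only the first, your collaborator gets a single K per gene for all the cavefish. That number can indicate intensified selection even when one clade is significantly relaxed, which would hide the very thing you are looking for. Close relatives in the same habitat are not exempt.

In each extra file, tag one cave clade's branches {Test}. Tag exactly the same surface branches {Reference} in all four files. Leave the other two cave clades untagged, and ask your collaborator to select the reference set explicitly so that untagged branches aren't swept into it. Settle these groups before anyone sees results.

Your collaborator should run both genes on every tree, correct for the multiple tests, and check each clade's K against the all-cave value. Below 1 means relaxation and above 1 means intensification.

Put the reporting rule in your covering message: use the all-cave result where the clades agree in direction, and give only clade-specific conclusions where they shift significantly in opposite directions. Then send all four files.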